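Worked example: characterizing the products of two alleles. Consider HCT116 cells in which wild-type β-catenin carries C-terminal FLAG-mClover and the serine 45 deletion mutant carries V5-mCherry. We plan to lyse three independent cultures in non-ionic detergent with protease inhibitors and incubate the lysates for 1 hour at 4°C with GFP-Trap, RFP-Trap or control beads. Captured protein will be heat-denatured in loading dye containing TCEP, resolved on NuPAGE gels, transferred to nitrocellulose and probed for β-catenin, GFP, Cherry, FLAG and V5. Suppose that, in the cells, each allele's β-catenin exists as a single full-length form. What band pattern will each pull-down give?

I'll begin with the intact masses. β-catenin runs at about 90 kDa and each tag adds nearly 30, so both fusions should run near 120 kDa. Losing serine 45 makes no visible difference. Each trap should capture its own fusion, and since β-catenin is largely monomeric, I expect little recovery of the other allele's product.

Proteolysis in the lysate could add bands, but an hour at 4°C with inhibitors should keep that minor. The heating step concerns me more. Mature mCherry has a DsRed-type chromophore containing an acylimine bond in the backbone. When the protein is heated and unfolded, that bond readily hydrolyses, cutting the chain about 70 residues into mCherry. Neither protease inhibitors nor TCEP prevents this. mClover's GFP-type chromophore lacks the acylimine, so it stays intact.

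Would enough break to matter? Even a tenth would be visible on a blot, and boiling commonly cleaves a substantial fraction, although immature and unhydrolysed molecules remain full length. The cut releases roughly 19 kDa from the C-terminus, an easily resolved shift. With the order β-catenin–V5–mCherry, the large fragment keeps V5.

So I expect GFP-Trap to give one band near 120 kDa with β-catenin, GFP and FLAG antibodies. RFP-Trap should give a doublet at roughly 120 and 100 kDa with β-catenin and V5 antibodies. Anti-Cherry should show the full-length band plus, depending on its epitopes, the roughly 19 kDa fragment, the 100 kDa fragment or both. Control beads should be essentially blank.

The lower band of the doublet would be made during sample preparation, so I wouldn't read it as a mutant-specific form of β-catenin. To confirm that, I'd elute a parallel sample in loading dye without heating, where the cleavage products should diminish, bearing in mind that incompletely unfolded mCherry can migrate differently.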